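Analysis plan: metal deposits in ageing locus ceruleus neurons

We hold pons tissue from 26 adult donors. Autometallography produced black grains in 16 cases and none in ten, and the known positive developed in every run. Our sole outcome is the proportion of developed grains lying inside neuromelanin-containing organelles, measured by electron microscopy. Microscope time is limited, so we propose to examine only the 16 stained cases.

Selection by staining will go ahead. It would mislead if we were asking which donors contain metal, because the stain develops only reactive inorganic deposits, and elemental maps may reveal metal, usually silver, in half or more of unstained cases in this nucleus. Our outcome, however, concerns the grains themselves, and metal that forms no grains cannot change it. We will image the 16 cases, divide grains inside the organelles by all grains counted for each donor, and report the location of stainable deposits without naming an element.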